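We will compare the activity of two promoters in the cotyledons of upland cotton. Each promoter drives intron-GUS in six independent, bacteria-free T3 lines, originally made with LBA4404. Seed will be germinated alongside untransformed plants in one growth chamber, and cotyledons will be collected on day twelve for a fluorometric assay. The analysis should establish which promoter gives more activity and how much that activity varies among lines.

Activity will be expressed as 4-MU produced per minute per milligram of protein, after subtracting the value for untransformed cotyledons. Readings will be taken within the linear range of the assay and converted with a 4-MU standard curve.

The Agrobacterium strain matters when cotton seedlings are inoculated a few days before measurement. In those transient assays it affects both the amount of reporter and the wound response, and LBA4404 induces the wound marker more than EHA105 or GV3101 does. Our seedlings inherit their constructs, carry no bacteria and receive no inoculation. The strain used generations earlier therefore has no bearing on this analysis, and the standard treatment of stable lines applies.

Seedling values will be averaged within each line. The independent line will be the unit of replication, since insertion site and copy number can affect expression. We will plot all twelve line means to show their spread, compare the two groups of six, and report the difference between promoters with its 95% confidence interval.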